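Plant glycoengineers readily assume that when a lectin, a sugar-recognising protein, stops binding their sugar chains, the intended fucose has been added. Adding it does block binding. But chains missing the lectin's target sugar also go unrecognised, so the yield is overestimated.

Similarly, those who purify respiratory complex I from Yarrowia yeast may attribute all NADH consumption to it. Another enzyme, NDH2, can come through the purification and consume NADH as well, unnoticed by a blank without enzyme. Though the chemistry differs, each assay gives two things the same signal and reports them under one name.

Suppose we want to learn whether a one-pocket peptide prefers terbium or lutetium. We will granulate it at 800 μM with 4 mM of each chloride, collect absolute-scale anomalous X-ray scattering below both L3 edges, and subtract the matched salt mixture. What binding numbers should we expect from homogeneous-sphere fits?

Each edge identifies an element without revealing what holds it. Excess salt probably builds up in the granules, where it mimics the target as the incomplete chains do, and is missing from the blank as NDH2 is. Expect inflated numbers, possibly by an order of magnitude, since these fits treat every ion as peptide-bound. Indiscriminate salt could also hide a real preference. A specific antibody or substrate rescues those other assays, but here the signal must be apportioned and then checked.

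1. Model intermixed peptide–lanthanide complex, peptide-free lanthanide chloride and water.
2. At each edge, fit the nonresonant, cross and resonant terms jointly, with realistic densities and fractions.
3. Compare the metals using only the complex's stoichiometries.
4. Map chi-squared against each ratio, and verify both by ICP-OES and ultraviolet absorbance on washed, redispersed pellets.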